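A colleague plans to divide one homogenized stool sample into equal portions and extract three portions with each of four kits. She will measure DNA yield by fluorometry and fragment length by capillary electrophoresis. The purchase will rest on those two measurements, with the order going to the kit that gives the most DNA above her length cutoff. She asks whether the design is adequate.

The design suits the question. Two mocks from different suppliers are advisable when kits are judged against an expected community profile, because a reference can be skewed with every kit, as *Bacillus* is in V4 data from some ATCC MSA2002 material. Her decision involves no expected profile. Yield and length are measured directly, and the shared homogenate gives each kit comparable input. She should multiply concentration by elution volume and by the fraction above her cutoff, compare the replicates, and buy the kit that delivers the most long DNA.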